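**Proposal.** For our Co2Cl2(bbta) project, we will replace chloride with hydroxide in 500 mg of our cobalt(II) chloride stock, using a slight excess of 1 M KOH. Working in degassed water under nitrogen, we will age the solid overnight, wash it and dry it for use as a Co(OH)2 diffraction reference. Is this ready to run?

**Review.** Air oxidation would be most readers' concern, and the degassed water and nitrogen dispose of it.

I paused over the powerful reagent, because forcing a conversion can divert material into an unwanted product. With Co2Cl2(bbta) itself, KOH can yield Co(OH)2, probably by taking cobalt from the linker. Reports vary, so that exchange needs a diffraction check, and is better done by three day-long room-temperature soaks in 1 M ammonia at 1 mL per mg.

That loss requires a framework that you want to keep. Here you start from a simple salt, and Co(OH)2 is the target. Precipitating it with alkali is textbook chemistry. Go ahead with the KOH, age and wash the solid as written, and record its pattern.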